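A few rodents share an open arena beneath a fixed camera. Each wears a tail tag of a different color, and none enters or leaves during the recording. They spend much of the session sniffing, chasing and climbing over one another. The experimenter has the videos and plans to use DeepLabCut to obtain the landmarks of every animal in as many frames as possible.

Contact superimposes bodies in the image. Multi-animal mode must group detected points into individuals, so ambiguous grouping loses points, and extra labeling barely helps. But the tags make identity visible, which means the detector can learn it directly and grouping becomes unnecessary.

Therefore set `multianimal=False`, define animals × landmarks body parts (`red_nose`, `blue_nose` and so on), and label everyone, including many contacts. Every named point now gets a prediction, typically yielding more correct ones in crowds. Some will be wrong, and evidence is limited, so compare modes on held-out frames using correct points divided by all hand-labeled points.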